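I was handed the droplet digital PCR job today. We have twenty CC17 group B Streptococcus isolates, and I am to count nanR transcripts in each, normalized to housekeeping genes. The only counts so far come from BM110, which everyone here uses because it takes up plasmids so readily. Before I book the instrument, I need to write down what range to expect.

I could copy BM110's range, since CC17 is so clonal. But why does it accept plasmids? It lacks SagCOH1II, a restriction-modification system that destroys incoming DNA and also raises nanR transcription by methylating an upstream site. Our convenient strain therefore reads as low as a deletion mutant.

About nine in ten CC17 isolates have the system, so I should expect roughly eighteen of my twenty above BM110, and noncarriers near it. I will screen for the system, then titrate cDNA from one carrier and BM110, because I cannot yet say how much higher.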